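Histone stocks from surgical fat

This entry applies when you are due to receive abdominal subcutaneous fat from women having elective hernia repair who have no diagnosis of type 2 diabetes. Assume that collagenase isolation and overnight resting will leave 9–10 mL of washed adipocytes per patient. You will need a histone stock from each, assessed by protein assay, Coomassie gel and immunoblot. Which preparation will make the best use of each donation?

A histone yield reflects how much protein survives handling, dissolves in acid, and is then precipitated. Conventional preparations first pellet nuclei through sucrose/NP-40, and in adipocytes their yields fluctuate between donations. We put whole cells into acid, which recovers two to three times more protein in fewer steps.

1. Drain off the medium so that it does not dilute the acid. Reserve a measured sample of cells if you are checking recovery.
2. Add 0.33 M (0.66 N) H₂SO₄ directly to the cells. This is the choice that matters most. Use one packed-cell volume as an initial guess.
3. Give five Dounce strokes immediately to break the cells in the acid.
4. Spin for 10 minutes at 250 × g to float the oil, and remove it.
5. Resuspend the pellet with the aqueous layer and move both to a clean tube, since either may hold histones.
6. Rotate slowly at 4°C for 2 hours to let the histones dissolve.
7. Clear insoluble material at 100,000 × g for 60 minutes at 4°C, and save the supernatant.
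8. Precipitate its protein overnight on ice with trichloroacetic acid at a final 25%.
9. Repeat the high-speed spin, then wash the pellet four times with ice-cold acetone to remove residual acid.

Expect approximately 100 µg of protein, including virtually all the H3 and about 70% or more of the H2B. Histones account for around two-thirds of the staining, although shared bands can make this an overestimate.

When establishing the acid volume or changing material, blot cells and extract for H3 and H2B. Match the lanes by cell equivalents, because equal protein loading shows enrichment instead of recovery. Add H1, H2A or H4 when your work requires their full recovery. Record the confirmed acid ratio and use it for subsequent donations.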